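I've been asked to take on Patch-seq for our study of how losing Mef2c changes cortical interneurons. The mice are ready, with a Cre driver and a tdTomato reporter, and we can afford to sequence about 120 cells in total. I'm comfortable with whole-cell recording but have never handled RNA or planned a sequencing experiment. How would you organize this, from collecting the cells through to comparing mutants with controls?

I'd spend about 20 cells on a pilot and 100 on the comparison, using five or six mice per genotype and eight to ten cells each. Mice are your replicates, and this budget will reveal large changes in one or two cell types, so stick to one region, layer and age.

Before spending it, stain a mutant and a control for MEF2C at that age and count how many tdTomato cells have lost it. With some drivers, many labeled cells keep the target gene, which would dilute your comparison. If loss is nearly uniform, carry on. Otherwise, shift more of the budget to mutants or consider another driver.

1. Meet the sequencing core first. Ask for a full-length method such as SMART-Seq at one to two million reads per cell, and use their lysis buffer and tubes.

2. Set up an RNase-free area, with gloves, filter tips and cleaned holders. Make potassium gluconate internal with RNase-free reagents and about 0.5 to 1 U/µl RNase inhibitor, then recheck osmolarity.

3. Use 3 to 5 megohm pipettes holding about 1 µl. Keep recordings to five or ten minutes, and photograph each cell's position.

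4. Apply gentle suction for a few minutes, then withdraw slowly with the nucleus attached, which strongly improves yield. Expel into lysis buffer, spin, freeze on dry ice and store at -80 °C. Collect blanks from pipettes that entered the slice without patching.

5. Check the pilot's cDNA before collecting more. You want a broad peak around 1.5 to 2 kb and little in the blanks. For the main study, collect about 30% extra and sequence only good samples.

6. Interleave littermates blind and balance genotypes across plates, because a batch effect confounded with genotype cannot be removed.

7. Exclude cells with few detected genes or heavy glial or excitatory contamination. Map the rest to the Allen cortical reference using many genes, since Mef2c loss may lower markers such as Pvalb. Check deletion from reads over the floxed exon, per cell as well as pooled by mouse. Analyze mutant cells that clearly retain the exon separately, as possible internal controls. Missing reads alone may be dropout, so look for junctions that skip the exon.

8. Sum counts per mouse within each cell type and compare with DESeq2 or edgeR. Analyze physiology with mixed models, and validate the main hits by RNAscope.

If your main aim is discovering expression changes or shifts in subtype proportions, single-nucleus sequencing is better. Patch-seq earns its cost by linking expression to firing.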